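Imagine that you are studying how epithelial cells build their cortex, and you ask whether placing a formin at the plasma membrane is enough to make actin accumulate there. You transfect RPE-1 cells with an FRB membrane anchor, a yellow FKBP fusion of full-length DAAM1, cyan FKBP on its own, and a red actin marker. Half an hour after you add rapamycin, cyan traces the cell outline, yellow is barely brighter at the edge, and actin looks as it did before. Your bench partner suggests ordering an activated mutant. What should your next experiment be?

Give the cells 500 nM latrunculin A together with 1 µM rapamycin, then remove only the latrunculin and watch where actin returns.

Your partner is explaining the inactivity of a protein that has hardly reached the membrane. Cyan moved, so the dimerization works. Yellow stayed, most likely because the actin network retains it. Do not let photobleaching talk you out of this, since DAAM1 can look largely mobile and still resist recruitment. Nor should you wait a day, because prolonged rapamycin harms the cells. You have to take away the filaments that hold it.

Here is how it goes at the microscope. Collect your baseline, add both drugs, and take at least one frame a minute for roughly 15–20 minutes. You are waiting for two signs: yellow at the membrane, and actin gathered into spots about a micron across, called nodes. Those spots can vanish after about five minutes, so trust the images over your timer.

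When you have both signs, wash three times in about three minutes with warm medium containing 1 µM rapamycin, and leave the cells in it. Start imaging at once! Actin begins returning in two or three minutes. Keep filming for tens of minutes, then repeat the whole sequence on another dish without rapamycin.

For both yellow and red, divide the confocal mean in the outermost micron by the cytoplasmic mean. Look at the numerator by itself too, because a falling denominator can fool you. Control cells should rebuild their interior network from asters. Cells with anchored DAAM1 should gain edge actin and lose central actin, with no activating mutation required.

The evidence behind this recipe is narrow, so check the dose and timing in your own line. Remember also that you are watching recovery from depolymerization. Whether DAAM1 itself makes those filaments takes another test, such as recruiting a mutant that cannot assemble actin.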